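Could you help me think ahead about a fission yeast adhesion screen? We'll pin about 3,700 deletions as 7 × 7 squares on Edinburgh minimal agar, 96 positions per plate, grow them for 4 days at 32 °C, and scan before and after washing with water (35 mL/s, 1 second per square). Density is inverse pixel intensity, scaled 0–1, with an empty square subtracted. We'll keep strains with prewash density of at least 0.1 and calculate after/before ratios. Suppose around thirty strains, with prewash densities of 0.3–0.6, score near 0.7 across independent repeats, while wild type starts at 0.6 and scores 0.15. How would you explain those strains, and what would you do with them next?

My first worry is that weak growth could inflate a ratio, so I'll convert back to densities. Wild type leaves 0.6 × 0.15 = 0.09, while your hits leave 0.21–0.42. Even the thinnest hit, if it washed like wild type, would need about 0.17 of spurious signal, nearly twice the whole wild-type residue, in every repeat. A fixed residue of 0.09 would only lift its ratio to 0.3. Small denominators don't explain this.

Could thick patches saturate the scan or outlast the one-second wash? These start no denser than wild type, which loses 85% of its signal under the same 35 mL, so I doubt that too.

I'd read them as truly adhesive mutants, probably with derepressed surface adhesins, altered walls, incomplete cell separation or invasive growth. I'd verify the deletions, then remake or backcross the strongest to confirm linkage. Next I'd examine washed squares and agar cross-sections for chains and invasion, and test for flocculation in liquid and its reversal by galactose or EDTA. Finally, I'd group the genes by complex or pathway, measure gsf2 and mbx2 expression, and delete those two in representative hits to see which depend on the known flocculin route.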